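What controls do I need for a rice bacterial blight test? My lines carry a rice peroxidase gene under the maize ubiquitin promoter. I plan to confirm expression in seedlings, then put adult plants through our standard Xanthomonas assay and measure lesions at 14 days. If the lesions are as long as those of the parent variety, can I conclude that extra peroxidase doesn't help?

You first need to show a surplus in infected leaves. In Pseudomonas-infiltrated Arabidopsis, output from the supposedly constitutive 35S promoter can decrease, persist or increase, with no consensus between labs. Your promoter and host may behave differently, so measure them.

Compare inoculated and mock-inoculated leaves of lines and parent, at least three plants apiece, late on the first day and on day 14. Use RT-qPCR that detects both gene copies, normalised to infection-stable transcripts. Unless your lines clearly exceed the infected parent, treat equal lesions as inconclusive and keep the gene under consideration.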